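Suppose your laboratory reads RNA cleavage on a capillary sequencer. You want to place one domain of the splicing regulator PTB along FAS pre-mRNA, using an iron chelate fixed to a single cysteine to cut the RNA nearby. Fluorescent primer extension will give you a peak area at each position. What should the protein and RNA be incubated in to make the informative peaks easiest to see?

Most of you would choose plain buffer, but the cutting also works in dilute HeLa nuclear extract. It reportedly gives better contrast there, though that is only a passing observation, so check your own traces. Run buffer beside 9% extract with 1 mM ATP and 20 mM creatine phosphate, keeping RNA and conjugate equal. Give each its own mock-conjugated, cysteine-free control, normalize to invariant peaks and divide by that control. Choose extract if the same peaks repeatedly rise further above background. If they are equally clear, buffer will do.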